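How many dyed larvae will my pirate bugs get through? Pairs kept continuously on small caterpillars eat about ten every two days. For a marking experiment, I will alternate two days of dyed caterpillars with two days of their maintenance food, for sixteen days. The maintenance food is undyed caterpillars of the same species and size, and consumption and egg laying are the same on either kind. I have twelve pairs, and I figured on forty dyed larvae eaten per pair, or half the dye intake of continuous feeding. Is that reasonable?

Yes, your calculation is the right one.

Alternating schedules cause trouble when the other food is much richer than the test prey, as moth eggs often are. A well-fed bug can then sit out a short spell of poor prey, eating perhaps a third of what you would predict. Your maintenance food, however, is the same caterpillar, eaten at the same rate and supporting the same egg laying. Your bugs will enter each dyed period just as hungry as those that supplied your baseline, so you can scale by time as usual.

1. Count the periods. Sixteen days contain eight two-day periods, of which four have dyed prey.

2. Calculate consumption. Four periods at ten larvae each give forty per pair, or 480 for twelve pairs.

3. Calculate relative intake. Continuous feeding would give eighty dyed larvae per pair, so yours should swallow about half as much dye, provided they drain the larvae equally completely. How much remains in them also depends on excretion.

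4. Rear for the number offered. Prey must not run out, so you might supply twenty per dish. That requires 20 × 4 × 12 = 960 dyed larvae and as many undyed ones, plus those for controls and rearing losses.

5. Balance the order. Start six pairs on dyed larvae and six on undyed larvae, so that diet is not confounded with age. If you include a continuously dyed reference group, offer it the same number per dish.

6. Set up dishes without bugs. These show how many larvae escape or die anyway, which you would otherwise score as eaten.

7. Count survivors at every change and replace them with fresh larvae. Correct for background losses, and record predator deaths so that a lone bug is not treated as a pair.

Report the corrected counts as your actual consumption, and plan on forty per pair in the meantime.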